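Can a treatment move the baseline against which it is judged? Polymers that package DNA are assessed by how much they reduce a DNA-binding dye's fluorescence. Some also dim the dye without any DNA present, so a dye-only blank makes them look better than they are.

Baselines can rise, too. Destroying the cofactors CBP and p300 can increase the output of an inducible introduced gene. The surplus protein possibly masks its own weakened chromosome binding, making the cofactors seem unnecessary. Both treatments alter the signal's source.

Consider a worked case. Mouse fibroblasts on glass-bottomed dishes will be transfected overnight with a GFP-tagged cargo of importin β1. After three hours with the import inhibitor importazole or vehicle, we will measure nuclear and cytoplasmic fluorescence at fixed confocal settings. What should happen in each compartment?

Here too, treated cells supply the signal, so its total may shift along with its distribution. GFP cargo stands where the dye and the induced protein stood. Expect dimmer nuclei, but demanding brighter cytoplasm could make you dismiss a working drug. In HeLa cells, importazole can deplete transiently expressed protein from both compartments within three hours. Findings vary between laboratories, and in fibroblasts this remains a suspicion.

An optical blank cannot correct for missing protein. Instead, treat a non-nuclear GFP fusion with the same promoter identically, and accept an import defect only when the cargo's proportional nuclear loss exceeds the general cytoplasmic decline. Blot whole lysates of both constructs, with and without drug, to learn whether their totals fall, and fall together.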